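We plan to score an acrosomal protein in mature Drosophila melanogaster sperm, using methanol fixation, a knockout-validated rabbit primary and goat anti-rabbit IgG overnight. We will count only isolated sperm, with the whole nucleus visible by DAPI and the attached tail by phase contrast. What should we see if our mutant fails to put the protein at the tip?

Best answer: Tangled sperm usually make it hard to assign a spot to its owner, but you are counting isolated ones. The other thing to consider is a secondary that binds by itself, which can make a negative cell look positive. Most tested goat and donkey IgGs do that, for unknown reasons, around the centriole of mature fly sperm. People staining that structure therefore need VHH or chicken IgY detection, with controls on mature sperm because earlier stages can look clean.

To fool you, though, the stray spot would have to lie where you score. The centriole is at the tail end of a nucleus roughly ten micrometers long, the acrosome is at the other, and you can see which is which.

Expect bright tips in wild type, dark tips in the mutant, and quite possibly a basal dot in both. Keep your goat secondary and count the tips as planned.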